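To follow crosslinking in a gel of silk and tissue matrix, materials scientists watch the new bonds fluoresce. But the enzyme and peroxide that start the reaction also dim the matrix's own glow, possibly by oxidising it. A peroxide-free control misses that loss, so crosslinking reads low.

Microbiologists meet something similar when they follow growth by optical density in dark liquor made from wood. The bacteria can lighten the liquid, probably by breaking down its components, and against a sterile blank a growing culture may look idle. In both cases, the condition under study moves the background while the control stays behind.

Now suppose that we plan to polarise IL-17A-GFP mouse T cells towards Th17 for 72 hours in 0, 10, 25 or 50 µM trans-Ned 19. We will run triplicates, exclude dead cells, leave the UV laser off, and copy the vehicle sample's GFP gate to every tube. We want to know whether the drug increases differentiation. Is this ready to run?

Ask what the treated tubes contain that the control lacks. They contain a fluorescent molecule, and a detector cannot tell whose light it is collecting. Our vehicle tube is the peroxide-free gel, or the sterile liquor. Those backgrounded readings erred downward because something faded, whereas ours stands to gain light. Negative cells would slide over the gate, more of them at each dose, in all three replicates, and we would announce differentiation that never occurred.

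You may object that this compound is excited by ultraviolet. It is, yet trans-Ned 19 can appear in the GFP channel with that laser off, to an extent you must measure on your own instrument. So we aren't ready. Add GFP-negative cells at 0, 10, 25 and 50 µM, activated, incubated, washed and acquired just like the reporters. Draw four gates, each at the 99.5th percentile of one negative sample, and judge each reporter culture by the gate for its own concentration.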